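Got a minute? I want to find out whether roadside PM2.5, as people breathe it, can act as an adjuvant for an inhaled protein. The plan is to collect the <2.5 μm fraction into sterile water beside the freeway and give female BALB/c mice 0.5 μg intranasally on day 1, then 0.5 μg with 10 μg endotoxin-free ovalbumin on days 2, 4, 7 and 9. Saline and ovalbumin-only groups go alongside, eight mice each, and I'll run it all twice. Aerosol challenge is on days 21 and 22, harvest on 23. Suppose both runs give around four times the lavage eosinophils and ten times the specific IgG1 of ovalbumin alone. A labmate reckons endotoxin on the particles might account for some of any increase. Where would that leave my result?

Collecting into water captures the roadside mixture, including whatever endotoxin people inhale with it, so any contribution from that belongs to the exposure you're testing. It's probably tiny anyway. At a rough 1–50 endotoxin units per milligram, 0.5 μg carries a few picograms at most, whereas airway sensitization protocols typically use around 100 ng or more. Your ovalbumin is endotoxin-free and shared with the comparison group.

Fourfold eosinophils and tenfold specific IgG1 in both runs would show that this PM2.5 acts as an adjuvant for inhaled protein in these mice, promoting allergic sensitization. Which constituent does the work is a separate question, and your conclusion stands without answering it.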